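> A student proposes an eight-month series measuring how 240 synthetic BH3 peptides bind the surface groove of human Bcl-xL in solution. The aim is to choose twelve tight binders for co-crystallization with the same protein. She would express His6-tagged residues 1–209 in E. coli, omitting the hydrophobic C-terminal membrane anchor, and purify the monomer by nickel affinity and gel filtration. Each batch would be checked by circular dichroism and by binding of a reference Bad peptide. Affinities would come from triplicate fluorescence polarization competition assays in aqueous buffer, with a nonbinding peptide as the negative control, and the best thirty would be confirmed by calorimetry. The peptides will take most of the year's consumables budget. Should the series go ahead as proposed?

Each affinity will come from a fall in polarization as a peptide displaces a labelled probe. For that fall to identify a useful crystallization partner, the groove must be properly folded, displacement must reflect binding, and the binding must carry over to the protein being crystallized.

The missing anchor is the first candidate for a mismatch. From general knowledge of Bcl-xL, the tail can interact with the groove, and membranes can alter binding. That would matter for claims about mitochondria, but the aim here is solution binding followed by crystallization with the same protein. Residues 1–209 retain the complete groove, so the objection falls away.

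The protein might instead vary over eight months. Bcl-xL is known to form domain-swapped dimers, and its long flexible loop can deamidate. However, gel filtration selects the monomer, the loop lies outside the groove, and circular dichroism and Bad binding test every batch for changes that matter. The loop may make some complexes harder to crystallize, but this form of the protein is known to be crystallizable, and that ordinary risk does not undermine the ranking.

Polarization could also change without groove binding, for example if a hydrophobic peptide aggregated or captured the probe. Triplicates would repeat such an error, and the negative control would not expose one peculiar to a single peptide. Calorimetry, however, uses no probe and will examine thirty candidates for twelve places, leaving room to discard false positives.

Finally, affinity could change without the readout changing, because competition assays compress differences among very tight binders. Those peptides would still gather at the top of the list. Their exact order hardly matters, since any of them should saturate the groove at crystallization concentrations. A poorly soluble binder might be missed, but it would also be an awkward crystallization partner.

The expense is substantial, but none of these objections survives as a reason to alter the design. It is very likely to deliver twelve tight binders, and the series should go ahead as proposed.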